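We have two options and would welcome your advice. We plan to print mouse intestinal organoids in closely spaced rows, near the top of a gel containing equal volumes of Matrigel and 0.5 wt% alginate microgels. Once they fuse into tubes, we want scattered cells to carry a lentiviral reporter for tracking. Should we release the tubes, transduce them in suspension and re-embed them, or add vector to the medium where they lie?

The case for releasing them rests on what the gel's ingredients do separately. That is weak evidence about a blend. How far a particle travels depends on the spaces and surfaces in the assembled material, and these may differ from those in a solid block of either constituent.

In your case, set Matrigel is known to obstruct lentivirus, and ordinary alginate is known for small pores. Putting those facts together probably makes delivery look much worse than it is. You could break carefully printed tubes to get around a barrier that is mostly absent.

I'd try the second option. Your 1:1 recipe allows nearly 90% of breast cancer organoids to be labeled after gelation, while Matrigel alone allows almost none. Dilute alginate might have large pores or hold little protein, but the explanation remains open. The evidence covers only that tissue and one reporter, so success with intestinal tubes is a reasonable expectation that still needs testing.

Dose a few spare tubes through the medium, varying amount and exposure. Include vector-free wells, organoids in pure Matrigel, and organoids transduced in suspension. After a few days, count labeled cells along each tube. If only the suspension control works, check dose, depth and microgel preparation. If enough cells are marked, label the remaining tubes in place.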